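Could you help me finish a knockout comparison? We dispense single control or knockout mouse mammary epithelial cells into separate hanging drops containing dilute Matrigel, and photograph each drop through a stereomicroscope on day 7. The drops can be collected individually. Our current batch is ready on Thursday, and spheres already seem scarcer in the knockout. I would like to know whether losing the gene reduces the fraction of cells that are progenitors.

Keep Thursday's drops alive, because the answer requires a second culture. A knockout that merely limits clone growth would push productive clones below what your photographs show, and that would look just like progenitor loss.

After photography, collect and dissociate each drop on its own. Above all, include the drops with no sphere. Seed each into an adherent mammary colony assay on irradiated fibroblasts, using medium with serum, EGF and 10 µM Y-27632 under 5% oxygen. Use the entire harvest unless the sphere is large, in which case plate a recorded fraction. Count epithelial colonies 6–7 days later.

For each genotype, divide colony-producing drops by drops tested. Then, as a separate result, plot output per positive drop, correcting counts for the fraction plated. Similar frequencies with lower knockout output would point to less productive progenitors in unchanged numbers.

Tabulate photographs against colony results to see how much each genotype was undercounted in your format. Finally, repeat the calculation requiring several colonies, since an undivided founder could supply one.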